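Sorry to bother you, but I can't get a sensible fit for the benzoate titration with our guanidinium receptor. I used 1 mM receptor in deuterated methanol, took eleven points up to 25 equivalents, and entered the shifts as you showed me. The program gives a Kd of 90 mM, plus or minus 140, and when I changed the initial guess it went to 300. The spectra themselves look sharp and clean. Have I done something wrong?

I doubt you've done anything wrong. The binding is most likely too weak to measure over the range you covered. Your last point is 25 mM benzoate, which would occupy only 22% of the receptor if Kd were 90 mM, or 8% if it were 300 mM. That part of the curve is almost straight, so the program can't separate the affinity from the final shift, and the answer follows your starting guess. Weak binding is reasonable in methanol, which competes strongly for hydrogen bonds.

To confirm this, plot shift against benzoate concentration and look for a line with little or no flattening. Then I'd proceed as follows.

1. Repeat with about twelve points, such as 0, 5, 10, 20, 35, 50, 75, 100, 150, 200, 300 and 400 mM, as solubility allows. Tetrabutylammonium benzoate is a convenient salt. Choose the range by comparison with Kd, since equivalents mean little for weak binding.

2. Make the benzoate stock in your 1 mM receptor solution so that additions don't dilute the receptor. Try the top concentration first, because one tube will show whether the shift falls well below your extrapolated line.

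3. Run a control with a weakly binding salt of the same cation. At these concentrations, salt alone can move peaks and alter the affinity, so report the result as an apparent Kd.

4. Fit two or three CH signals together, since the NH protons exchange with this solvent. You can trust the fit when different starting guesses converge, the residuals look random and you reach roughly 70 to 80% bound.

If the plot stays straight, or the control moves nearly as much, switch to DMSO-d6, where guanidinium usually binds carboxylates much more tightly. That is also the better first choice if you don't specifically need methanol. Keep today's data and record the result as too weak to quantify with up to 25 mM benzoate, without quoting the 90 mM.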